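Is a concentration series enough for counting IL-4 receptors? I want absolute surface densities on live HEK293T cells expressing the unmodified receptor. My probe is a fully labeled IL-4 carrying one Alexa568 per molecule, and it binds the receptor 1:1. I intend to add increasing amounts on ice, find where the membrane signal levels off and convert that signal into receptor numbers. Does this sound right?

Yes, that will work.

A flattening signal can mislead when a tetrazine dye is clicked onto a BCNK-bearing protein on live cells. For one IL-4 receptor site with tetrazine-Alexa568 on HEK293T cells, the reaction slows sharply after a minute or two, and only about a fifth of the copies carry dye at five minutes. Not every lab gets the same result, so people using that chemistry should check their own labeled fraction against a brightness-calibrated reference.

Your receptor is unmodified, and the dye arrives already attached to a 1:1 ligand. No click reaction has to take place on the cell. Such ligands reach full occupancy, so your plateau does represent the surface receptors.

1. Chill the cells and keep them on ice during binding to limit internalization.
2. Apply a ligand series running from well below to well above the dissociation constant. Use enough volume that the cells do not deplete the ligand, and allow binding to reach equilibrium.
3. Run a matching series with a large excess of unlabeled IL-4 to measure nonspecific signal.
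4. Wash briefly in cold buffer and image promptly, using the same settings throughout.
5. Subtract the nonspecific signal and fit a binding curve. Include enough high concentrations to define the plateau clearly.
6. Measure the brightness per molecule of your labeled IL-4 in solution at those settings, for example by fluorescence correlation spectroscopy.
7. Divide the specific membrane count rate at the plateau by that brightness. Divide the resulting number by the observed membrane area to obtain a density.

With a partly labeled ligand, you would also divide by its known labeled fraction, but yours is 1. Run the titration as planned and report the plateau value as your receptor density.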